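Calibrating a voltage-sensitive dye is meant to turn fluorescence into millivolts. You raise potassium around cells and calculate each step's voltage from assumed ion permeabilities. Overstate those for sodium and chloride, and the calculated range shrinks. The curve looks lovely, but every later response is underestimated.

Enzymologists count flavin radicals by fitting absorbance with spectra taken from separate proteins. Yet a binding partner can dim the radical, possibly by shielding it, and the fit then reports too few. In both cases a borrowed reference passes its error into the answer.

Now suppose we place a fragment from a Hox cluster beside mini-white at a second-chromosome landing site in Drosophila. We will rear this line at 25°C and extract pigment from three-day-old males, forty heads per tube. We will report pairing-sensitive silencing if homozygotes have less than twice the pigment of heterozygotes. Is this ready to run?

Ask where "twice" came from. Like the permeabilities and the spectra, it was brought in untested, so any error in it will be credited to our fragment. And it happens that mini-white alone roughly doubles at some sites but rises fourfold or much more at others. Nobody knows why. At such a site, real silencing could pull the rise down to two, and we would announce that nothing happened.

So we need another line first: the identical reporter, without the fragment, at that same site. Measure both zygosities of both lines, matched for age and sex. Divide the test line's heterozygote/homozygote ratio by the control's, and look for a score clearly above 1.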